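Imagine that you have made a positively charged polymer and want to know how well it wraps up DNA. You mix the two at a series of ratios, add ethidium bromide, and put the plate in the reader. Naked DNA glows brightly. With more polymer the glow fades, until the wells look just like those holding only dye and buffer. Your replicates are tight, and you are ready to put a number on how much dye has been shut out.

Before you say one hundred percent, ask what that well would read if you left out only the DNA. It would still contain polymer, and a polymer can dim ethidium all by itself. With PNIPAm-graft-PEG-block-polylysine, you may lose about a quarter of the light. That estimate is tentative and the mechanism is unsettled, so you will have to measure your own material.

Now, if the background has dropped and your sample still matches dye alone, something is making up the difference. That something is dye reaching DNA. Tight replicates cannot warn you, because they all share the error.

So first, and this matters most, give every polymer concentration a partner well without DNA. Keep the dye, buffer, incubation and heat treatment identical. Do this for each polymer you test.

Second, read four things on one plate. Call dye alone B, naked DNA with dye D, your sample S, and its partner P.

Third, work out the quenched fraction, q = 1 − P/B. If that is zero within error all the way along, your ordinary blank was fine.

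Fourth, calculate 100 × (S − P)/(D − B). We keep B underneath because the naked DNA never met any polymer. Suppose B and S are both 300 and D is 900. You would have reported zero. But if P is 225, the answer is 12.5%.

Finally, see that the corrected curve levels off, and confirm binding on a retardation gel. Our subtraction is approximate, since polymer on DNA may quench differently, and intercalated dye may be dimmed too.

Call your number relative dye accessibility. It does not tell you what fraction is uncondensed, and compactness is a question for light scattering. A polymer that quenches may still be an excellent binder, but you need those partner wells to say how well it excludes dye.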